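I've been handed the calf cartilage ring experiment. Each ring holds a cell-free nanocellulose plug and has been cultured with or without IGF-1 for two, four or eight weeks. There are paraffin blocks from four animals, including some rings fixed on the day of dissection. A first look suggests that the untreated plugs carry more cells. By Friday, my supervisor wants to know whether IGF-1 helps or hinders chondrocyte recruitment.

Before ranking anything, I need to ask how these cells got out of the cartilage. Over weeks in culture, the articular surface sheds its thin top layer, the lamina splendens, and the loosened matrix appears to release chondrocytes. Deteriorating controls could therefore win on counts, while a protective factor looks like a failure. So every section needs two readings, surface erosion and plug cells, interpreted together.

1. I'll cut vertical sections that include the articular surface and code the slides. The dissection-day rings will show preparation damage.

2. I'll grade the whole surface: 0 for smooth, 1 for lamina splendens lost, 2 for moderate superficial erosion, and 3 for complete surface loss. Proteoglycan and collagen II stains won't do, since both can stay strong despite delamination.

3. In that same section, I'll score plug cells: 0 for none, 1 for one to four, 2 for five to nineteen, and 3 for confluent. I'll keep raw counts for intermediate cases and note outgrowth on the cartilage.

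4. Interior cells get their own column. I expect empty centers, because 2–5 µm pores probably exclude 10–20 µm cells.

5. With one summary per ring, I'll plot both readings by treatment and week, then compare counts at similar grades and times. I'll also report the unadjusted comparison, since IGF-1 may itself change erosion.

If treated rings are smoother with fewer cells, that suggests protection and leaves attraction open. More cells with equal or less erosion would better support recruitment, though proliferation could contribute. If the grades barely overlap, I can't separate attraction from release.

I'll request scanning electron microscopy for delamination and emerging cells, and collagen I staining for fibroblast-like change before anyone says "repair."

The link is only an association, labs report mixed results, and matching on erosion is unvalidated. I'll check whether counts actually follow erosion across our four animals.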